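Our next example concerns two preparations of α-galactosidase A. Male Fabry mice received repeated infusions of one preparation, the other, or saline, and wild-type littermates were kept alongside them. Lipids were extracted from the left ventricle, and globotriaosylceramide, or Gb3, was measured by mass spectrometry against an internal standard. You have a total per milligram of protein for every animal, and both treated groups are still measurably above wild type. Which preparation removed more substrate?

You can answer from the totals. They mislead in Fabry mouse kidney, where Gb3 with one or two extra hydroxyls barely responds to enzyme and forms a floor that makes treatments look alike. There you would compare the non-hydroxylated sum and report the hydroxylated classes separately. But these extracts came from heart, which in these mice lacks that resistant pool. So take the ratio of geometric mean total Gb3 between the preparations, give its confidence interval, and express each group as a percentage of saline.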